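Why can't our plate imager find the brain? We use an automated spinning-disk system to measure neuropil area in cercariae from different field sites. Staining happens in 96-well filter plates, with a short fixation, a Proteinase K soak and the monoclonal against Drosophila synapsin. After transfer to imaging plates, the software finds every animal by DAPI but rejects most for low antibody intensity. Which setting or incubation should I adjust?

The usual first move is to extend the enzyme soak so that more antibody crosses the tegument. That is likely to cost you more signal, because Proteinase K impairs synapsin staining, probably by cutting up the epitope. No exposure setting restores a lost binding site.

Remove the enzyme from your plate program. Give new larvae 2 hours in 4% formaldehyde, rinse in PBS with 0.3% Triton X-100, and dispense 1% SDS in PBS for 20 minutes. Keep that reservoir unchilled so the SDS stays dissolved. Rinse and block, then run the primary and secondary overnight each at 4 °C, washing for over 2 hours between them.

Accept a plate only if its control wells show the neuropil, head cords and paired tail cords. Total tubulin brightness would be a misleading quality check, since brief digestion often eliminates the neural label and spares flame cells.

The size of the loss has not been quantified, so put digested and undigested wells on your first plate and image them identically.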